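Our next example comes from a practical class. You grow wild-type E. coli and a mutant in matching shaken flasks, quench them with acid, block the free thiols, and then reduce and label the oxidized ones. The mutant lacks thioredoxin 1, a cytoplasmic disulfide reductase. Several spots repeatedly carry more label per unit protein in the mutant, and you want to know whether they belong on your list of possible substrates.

A quick list from shaken flasks would miss substrates if the deleted enzyme were DsbA. Some periplasmic proteins oxidize without it when oxygen is plentiful, which is why that search needs filled, sealed tubes. But look at your mutant. Thioredoxin removes disulfides, so oxygen cannot stand in for it. Aerobic oxidation actually supplies your signal, which accumulates when the reductase is gone. Keep your flasks, then. Divide each spot's normalized label-to-protein ratio in the mutant by the wild-type value, and take the reproducible increases forward as candidates.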